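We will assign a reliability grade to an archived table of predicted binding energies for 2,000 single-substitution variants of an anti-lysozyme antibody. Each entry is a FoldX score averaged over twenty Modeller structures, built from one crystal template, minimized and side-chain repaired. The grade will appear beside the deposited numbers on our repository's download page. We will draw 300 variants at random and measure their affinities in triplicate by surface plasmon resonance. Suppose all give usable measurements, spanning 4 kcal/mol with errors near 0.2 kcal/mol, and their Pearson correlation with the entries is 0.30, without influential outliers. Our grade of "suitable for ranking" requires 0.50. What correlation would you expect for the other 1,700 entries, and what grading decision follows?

The 300 variants are drawn at random from the very table being graded, so they speak directly for the other 1,700. A correlation of 0.30 at that sample size has a 95% interval of roughly 0.19 to 0.40. Sampling luck is therefore a poor explanation for falling short of 0.50, and the question becomes whether the measurements could be hiding a better relationship.

Surface plasmon resonance senses refractive index near the chip, so buffer mismatch, nonspecific sticking and aggregates can all look like binding. Ordinary reference subtraction handles much of the first two. A partly inactive antibody preparation could also look like a weak binder if it is the injected partner, and triplicates would repeat that error faithfully. But even a twofold concentration error shifts the energy by only about 0.4 kcal/mol, against a span of 4.

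That span suggests a standard deviation of around 0.7 to 1 kcal/mol, in which case removing your stated noise would lift the correlation only to about 0.31. To drag a true 0.50 down to 0.30, unrelated artefacts would have to supply nearly two thirds of the measured variance. Nothing you describe suggests that. All the variants gave usable values, so weak binders were not selectively lost, and no outliers are steering the result.

The scores themselves reflect packing and clashes in models built from one template. Averaging twenty structures reduces modelling noise while keeping any bias they share. That might explain the weak agreement, but it cannot improve the grade, because these are the numbers people will download. Nor would better performance in some subset justify a label on the whole table.

I would expect a correlation of about 0.30 for the remaining entries, very probably between 0.2 and 0.4, and would grade the table as not meeting your standard for ranking. Before posting, confirm that residue numbering and variant identifiers match between the two datasets, since a partly scrambled join could depress the correlation. Then publish the grade with the estimate, interval and sample size. I am very confident in that decision, and measuring more variants is unlikely to change it.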